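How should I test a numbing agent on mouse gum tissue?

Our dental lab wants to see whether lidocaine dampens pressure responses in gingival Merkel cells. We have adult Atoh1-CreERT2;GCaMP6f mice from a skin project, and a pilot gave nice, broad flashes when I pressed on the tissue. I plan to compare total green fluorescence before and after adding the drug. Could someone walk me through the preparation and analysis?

Best answer: Check what is flashing before adding any drug. In the adult mouth, your driver can put most of its label in non-Merkel epithelial cells, which have their own compression responses. You could get a reproducible lidocaine effect that has nothing to do with Merkel cells.

1. Move to VGLUT3-Cre with GCaMP6f if you can. In gingiva, use only clustered cells. Nearly all of those should be Merkel cells, whereas most scattered ones are not. Some sensory neurons also carry the label.

2. Stain gingival whole mounts for GFP and keratin 8 (K8), which marks Merkel cells. Divide double-positive cells by GFP-positive cells for specificity, and by K8-positive cells for coverage. Use areas if outlines are unclear. Specificity is what lets you name the responders.

3. Digest in dispase for 2–3 hours at room temperature and peel the epithelium. Lay it basal side down on a coverslip under about a millimeter of 1.5–2% low-melting agarose.

4. On an inverted microscope, press with a flat probe for about a second every 45–90 seconds, going deeper stepwise. Expect thresholds of a few hundred micrometers.

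5. Register the movie, drop blurred frames and subtract background. Compute (F − F0)/F0, with F0 as baseline, for each 9–12 µm cell body. Leave out ragged patches and cells that stay bright.

6. Repeat in drug or vehicle, comparing the same cells.

7. After washout, check viability with 75 mM KCl. Almost all healthy Merkel cells should respond, though perhaps only a fifth respond to pressure.

Call your pilot flashes responses of labeled epithelial cells unless you can match them to K8-positive cells. The Atoh1 warning rests on little data, so run step 2 on your current mice and keep them if they pass. If they fail, extra tamoxifen is unlikely to help.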